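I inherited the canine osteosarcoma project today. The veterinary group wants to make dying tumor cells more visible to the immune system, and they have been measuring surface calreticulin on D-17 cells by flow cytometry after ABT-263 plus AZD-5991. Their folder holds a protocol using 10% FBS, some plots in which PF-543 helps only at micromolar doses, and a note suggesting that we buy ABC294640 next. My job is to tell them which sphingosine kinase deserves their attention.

Dose curves collected in ordinary serum come from cells that are being fed sphingosine-1-phosphate (S1P). It reaches their receptors and can get inside, so I could shut SphK1 down entirely and see little change. Although the active doses fit SphK2 engagement, roughly 1.25–2.5 µM, I cannot name an isoform from these plots. Proving enzyme inhibition or ruling out serum binding of the drug would leave that outside supply untouched. Even a knockout might mislead me.

My first purchase should therefore be delipidated FBS, ideally with ordinary FBS from the same lot. I will let the cells settle in complete medium for 24 hours, rinse them, and run all treatments in each serum at 5%.

I need room to see an increase, and lipid-deprived cells may be more sensitive. Each medium gets its own submaximal stimulus, starting around 0.25 µM ABT-263 and 0.125 µM AZD-5991 on the delipidated side. I will titrate PF-543 alone and together with the stimulus for 20–24 hours, concentrating on 100 nM and regarding 5 µM as nonselective.

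The number I want is the combination signal divided by the stimulus-only signal from the same serum. A ratio reliably above one at nanomolar doses in delipidated serum would suggest that blocking SphK1 suffices there. I will lean toward SphK2 or an off-target effect only if the micromolar requirement survives lipid removal and I have confirmed SphK1 inhibition in these dog cells.

How far can I trust the explanation? It rests on one human cell line, and stripping serum removes other lipids and may shift free drug levels. I will measure S1P in our ordinary medium, restore that much on albumin, and see whether any nanomolar effect fades. I also want genetic support, such as SphK1 overexpression lowering calreticulin in delipidated serum.

ABC294640 can wait, because micromolar doses also engage SphK1. I must warn the vets that low-dose activity may not hold in a dog, whose blood is rich in S1P.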